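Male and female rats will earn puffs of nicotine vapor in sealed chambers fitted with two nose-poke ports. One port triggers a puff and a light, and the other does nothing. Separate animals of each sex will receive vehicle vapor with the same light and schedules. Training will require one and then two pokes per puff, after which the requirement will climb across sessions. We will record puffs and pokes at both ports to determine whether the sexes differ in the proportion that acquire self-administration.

Classification will remain open through the climbing requirements. Poking both ports can earn ample vapor early on, so dismissing animals then could exaggerate a sex difference.

All rats whose three-session mean puffs at the end of training exceed the upper 95% confidence limit of the same-sex vehicle mean will continue. This threshold reflects responding without nicotine. Those lacking a 2:1 port preference will count as late acquirers if they attain it over three later sessions, however few puffs they then earn. As this rule rests on limited intravenous evidence, we will present proportions before and after adding them.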